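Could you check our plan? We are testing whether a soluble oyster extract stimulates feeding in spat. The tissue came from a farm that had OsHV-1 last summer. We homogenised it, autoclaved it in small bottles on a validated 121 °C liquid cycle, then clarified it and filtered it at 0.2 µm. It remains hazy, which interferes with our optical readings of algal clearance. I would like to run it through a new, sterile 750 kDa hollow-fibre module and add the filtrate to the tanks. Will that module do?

The usual approach is to pick a membrane with nominal pores smaller than whatever you want removed, and its flaw is that a little of that material can still get through. This matters when the feed contains live OsHV-1. A 750 kDa fibre can pass around a twentieth of the virus, which from heavily infected tissue may kill injected oysters as effectively as the feed. In that situation you would start at 500 kDa and test the filtrate's infectivity.

Your homogenate, however, has been autoclaved. There is no infectious virus left to pass, and the membrane only has to reduce haze, so go ahead with the module you have.

1. Rinse it as the manufacturer directs, and use tubing and vessels that have never touched raw tissue.
2. Filter the extract and collect the permeate aseptically.
3. Read its absorbance at the working dilution to confirm that it is clear enough.
4. Run the feeding experiment with seawater controls and an extract-only optical blank.

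You have no need for a series of cutoffs or an injection assay.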